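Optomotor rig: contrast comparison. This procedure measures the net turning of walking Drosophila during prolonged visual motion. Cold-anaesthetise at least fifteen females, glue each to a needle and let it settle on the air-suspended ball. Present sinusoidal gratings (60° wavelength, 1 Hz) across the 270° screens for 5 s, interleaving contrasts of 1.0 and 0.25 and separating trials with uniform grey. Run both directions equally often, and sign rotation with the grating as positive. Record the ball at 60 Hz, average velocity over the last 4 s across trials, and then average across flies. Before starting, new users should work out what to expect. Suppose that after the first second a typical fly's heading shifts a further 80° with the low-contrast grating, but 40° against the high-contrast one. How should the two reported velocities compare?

Let's start with what the analysis calculates. Mean angular velocity over a window is the net heading change divided by its duration. We discard the first second of a 5 s trial, leaving 4 s, and both heading changes refer to exactly that window. At low contrast we have +80° over 4 s, or +20°/s. At high contrast we have −40° over 4 s, or −10°/s. For scale, the grating moves at 60° per cycle times one cycle per second, or 60°/s, so both are modest turning rates.

Now we might wonder whether a few fast saccades against the grating could outweigh slower following. They could: a fly that followed for 20° and made one 60° turn back would give the same −40° as a fly that turned steadily against the motion. But we are measuring net turning, and any saccades are already included in the stated heading change. They would alter our number only if the tracker missed part of the rotation. At 60 Hz, a turn lasting roughly 100 ms spans about six samples, so a working tracker should capture it. We would need the individual traces only to say whether the turning was smooth or jerky.

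We should also ask whether averaging the two directions cancels the response. Because we sign rotation relative to the grating, leftward and rightward following both count as positive. What cancels is a fixed side bias, such as one from a slightly crooked tether, since both directions are run equally often.

So we expect about +20°/s at contrast 0.25 and −10°/s at contrast 1.0. The high-contrast velocity has the opposite sign and half the magnitude, lying 30°/s below the low-contrast value. Any initial following during the first second falls outside the window and does not change that comparison.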